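When does "no response" describe the test more than the subject?

Bacteria with an impaired CRISPR defence can fail a phage plaque test completely and still turn away incoming plasmids. Forming a plaque takes many cycles of infection, which probably conceals partial resistance, although the test displays intact resistance very well.

Clusters of the enzyme CaMKII are detected by centrifugation. The speed that collects the alpha form's clusters leaves most of the beta form's behind, probably because they are smaller or lighter. In both cases, conditions that suit the stronger performer erase the weaker.

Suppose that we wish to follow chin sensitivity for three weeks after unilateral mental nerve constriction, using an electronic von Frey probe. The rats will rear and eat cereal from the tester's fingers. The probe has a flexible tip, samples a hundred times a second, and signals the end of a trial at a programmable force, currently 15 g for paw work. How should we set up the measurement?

The stored limit resembles the inherited centrifuge speed, and the chin is the target that may need more. Trials would probably end before withdrawal, hiding changes in threshold. Unlike the plaque test, this assay need not be replaced, since its limit is adjustable.

With filaments, feeding rats have chin thresholds averaging about 16–32 g, and the range must reach 40 g. A different tip may give different numbers, so begin with a 40 g limit and verify that three baselines per side fall comfortably below it, revising it if necessary. Include shams, and analyse each side against its own baseline. The uninjured side's threshold can roughly double after constriction, making a stable injured side look hypersensitive.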